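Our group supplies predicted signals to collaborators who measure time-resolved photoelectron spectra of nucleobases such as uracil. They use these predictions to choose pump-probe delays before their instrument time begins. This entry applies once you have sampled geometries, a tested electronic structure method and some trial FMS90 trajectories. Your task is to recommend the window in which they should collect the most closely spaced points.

1. Set omax to 0.5, and do not increase it in pursuit of a fuller basis. It is both the floor on parent-child overlap at spawning and the ceiling on the back-propagated child's overlap with existing functions. Values around 0.9 or 0.1 can suppress spawning and delay the predicted decay, so our collaborators would sample too late.
2. Place csthresh at the foot of the coupling peaks seen in low-threshold trials. Missing those peaks can distort the timing even more than omax does.
3. Hold poptospawn at 0.01 or less and retain the standard Gaussian widths. Weakly populated functions need to spawn too, and altered widths can shift the populations.
4. Repeat the same starting conditions with omax at 0.4 and 0.6, since this range is a rule of thumb. If the timing changes, tally accepted spawns and rejections by each overlap test. Conservation checks cannot detect absent children.
5. Base the delay window on these midrange runs, with a margin on both sides, because stable dynamics can still be inaccurate. Exclude slow tails seen only at extreme omax, as they are probably numerical.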